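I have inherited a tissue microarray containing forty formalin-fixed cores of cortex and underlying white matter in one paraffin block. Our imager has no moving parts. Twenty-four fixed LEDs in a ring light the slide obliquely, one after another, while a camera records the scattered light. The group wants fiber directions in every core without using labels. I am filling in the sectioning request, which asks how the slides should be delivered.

I will ask for 5 µm sections, dried below the wax's melting point, with the paraffin left on. This is still computational scattered light imaging, and fixed LEDs depend on refractive index contrast just as a moving lamp does. Wax probably strengthens that contrast. If I ordered dewaxed blanks, I would keep the white matter and lose the cortex to noise, with only partial rescue from staining.

After cleaning the glass, I will set one unsaturated exposure on the waxed array and record all twenty-four directions at about 45° incidence. I will divide each frame by that LED's blurred, normalized diffuser image. Roughly opposite peaks at φ₁ and φ₂ then give a pixel's orientation as (φ₁ + φ₂)/2, modulo 180°.

Before any solvent touches the slide, I want clear peak pairs and coherent directions in the cortex itself, repeated in the next section. Support for the wax advantage is thin, so I will also image a spare section before and after xylene on our ring.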